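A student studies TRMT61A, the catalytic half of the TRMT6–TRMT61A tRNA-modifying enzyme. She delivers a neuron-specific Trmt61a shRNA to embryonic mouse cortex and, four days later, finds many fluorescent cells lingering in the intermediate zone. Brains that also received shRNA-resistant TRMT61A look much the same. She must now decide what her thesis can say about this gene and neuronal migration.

A subunit of an obligate complex can rescue only to the extent that it assembles with its partner.

**1. Has she shown that the defect is off-target?**

No. Even though TRMT6 was never targeted, the neurons may have too little available to keep the added TRMT61A soluble and working. A specific defect could therefore give exactly her result.

**2. Which experiment should come next?**

She should repeat the knockdown with four additions: empty vector, resistant TRMT61A, TRMT6, and both subunits, using promoters active in the same neurons at the same stage. She also needs a non-targeting control, plus TRMT6 and the pair without knockdown to reveal overexpression effects. With TRMT6 present, she should titrate TRMT61A and keep the lowest dose that rescues fully.

**3. What would justify linking the enzyme to migration?**

The pair should improve on knockdown and approach control, while neither subunit does so alone. A similar defect after Trmt6 knockdown would strengthen the case. Partner shortage would remain an inference, which she can probe by comparing soluble TRMT61A with and without added TRMT6.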